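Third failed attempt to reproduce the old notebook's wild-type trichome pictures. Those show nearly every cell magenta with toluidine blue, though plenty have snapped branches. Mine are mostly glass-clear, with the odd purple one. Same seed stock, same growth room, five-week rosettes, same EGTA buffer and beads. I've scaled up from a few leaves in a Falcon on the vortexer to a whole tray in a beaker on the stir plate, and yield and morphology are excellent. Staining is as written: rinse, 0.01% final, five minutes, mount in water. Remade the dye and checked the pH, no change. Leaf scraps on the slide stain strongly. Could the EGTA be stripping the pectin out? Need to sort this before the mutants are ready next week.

Probably not the EGTA, since the old preps had it too. My best bet is that five minutes is too short now that you use the stir plate. Vortexed trichomes colour within minutes, but gently stirred ones need about an hour. The vortexer that snapped the branches in the old pictures probably also damaged the surface and let dye in, though that mechanism is unproven. The strongly stained leaf scraps show that the dye works.

Keep the stirrer for yield and morphology, and stain at the same 0.01% for 60 minutes in a closed tube, in the dark at room temperature. Expect most cells to turn pink-purple. An hour is a starting point, so today take samples at 5, 30, 60 and 120 minutes. A few leaves done exactly the old way will be the positive control.

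If they are still clear at two hours, crush some under the coverslip and draw in fresh dye. Colour spreading from the cracks means access is the problem. You could then vortex aliquots briefly with beads, or try 70% ethanol for 30 to 60 minutes, returning to water before staining.

Pectin loss only becomes a real candidate if both long-stained and crushed cells stay clear, particularly if the beaker prep spends longer in EGTA. In that case compare both preps with 0.02% ruthenium red, which is much less sensitive to the release method, and shorten the extraction if the stirred one is weaker. Buffer carried over with the larger prep could also weaken binding, so give one aliquot three extra water rinses and a generous volume of dye.

If nothing is reliable by next week, use the original Falcon method in several tubes. Either way, the mutants need identical agitation, bead load, volume and timing, with wild type alongside and breakage scored. Repeat the time course on them, choose one time at which the stained fraction has levelled off in every genotype, and count pale cells in the total. A fragile or leaky mutant could otherwise look pectin-rich, so any difference needs backing up with ruthenium red.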